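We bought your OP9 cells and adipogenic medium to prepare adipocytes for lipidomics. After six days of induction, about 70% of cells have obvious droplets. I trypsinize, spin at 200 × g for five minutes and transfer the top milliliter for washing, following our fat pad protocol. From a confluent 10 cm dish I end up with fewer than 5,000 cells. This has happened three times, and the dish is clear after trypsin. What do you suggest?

Your adipocytes are most likely in the pellet. Fat pad adipocytes float because each is almost entirely one lipid droplet, whereas day 6 OP9 cells generally sink, even large ones, possibly because they still hold too little lipid. A confluent dish should give you a few million cells.

1. On the next harvest, quench the trypsin with serum-containing medium, count and save a well-mixed aliquot before spinning.
2. Spin at 200 to 300 × g for five minutes, then check the top milliliter, the middle and the resuspended pellet, using BODIPY or Nile Red on small aliquots. Recovery may be incomplete, so compare counts and sizes with the unspun aliquot, especially above 30 µm.
3. If the droplet-bearing cells are in the pellet, wash it twice in cold PBS to remove serum lipids, count and snap-freeze for storage at −80 °C.

If the count is low even before spinning, look for clumped sheets or free oil. Clumps need a little longer in trypsin, while oil indicates rupture and calls for gentler pipetting with wide-bore tips.

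The pellet will include the roughly 30% of cells without obvious droplets. If that is acceptable, it is simpler to skip trypsin, rinse the dish and scrape into cold methanol for extraction, including a cell-free dish as a blank. If you need enrichment, try an iodixanol step gradient, checking the lighter fractions by microscopy, or separate gently by size on a micropillar chip (deterministic lateral displacement). Conventional sorting can lose half or more of the large adipocytes, so if you sort on high side scatter, use a large nozzle at low pressure and recheck sizes afterward.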